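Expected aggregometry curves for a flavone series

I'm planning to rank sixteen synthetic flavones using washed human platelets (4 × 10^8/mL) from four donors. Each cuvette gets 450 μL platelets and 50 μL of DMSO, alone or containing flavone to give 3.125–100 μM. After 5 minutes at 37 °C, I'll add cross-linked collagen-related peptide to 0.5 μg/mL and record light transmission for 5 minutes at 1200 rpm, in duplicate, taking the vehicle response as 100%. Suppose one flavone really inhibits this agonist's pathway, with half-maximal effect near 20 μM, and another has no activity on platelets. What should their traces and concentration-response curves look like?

I'll start with what goes into the cuvette. Warming, stirring and the peptide dose are conventional, but 50 μL of DMSO in 500 μL is 10% by volume, or about 1.4 M. Platelet assays usually keep it around 0.1–0.5%, and inhibition becomes appreciable at roughly 1–2%. At 10%, it imposes an osmotic shock, perturbs membranes and strongly suppresses activation. Mixing neat DMSO with water also releases heat and changes the refractive index, which can shift the baseline.

Could the matched vehicle rescue this? Only if a substantial response survived, which I doubt. Calling a nearly flat trace 100% just magnifies noise, and any residual response would come from impaired platelets.

I therefore expect vehicle, inactive flavone and true inhibitor all to give flat or severely blunted traces, perhaps with an addition artefact. The normalised curves would be erratic, with no trustworthy midpoint at 20 μM.

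I would add 0.5 μL of 1000-fold stocks, giving 0.1% DMSO throughout, make up the volume with buffer, and check solubility and that vehicle matches buffer alone. The inactive flavone should then track the vehicle's brief shape change and strong rise in transmission, staying near 100%, while the inhibitor gives progressively smaller responses, crossing 50% near 20 μM.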